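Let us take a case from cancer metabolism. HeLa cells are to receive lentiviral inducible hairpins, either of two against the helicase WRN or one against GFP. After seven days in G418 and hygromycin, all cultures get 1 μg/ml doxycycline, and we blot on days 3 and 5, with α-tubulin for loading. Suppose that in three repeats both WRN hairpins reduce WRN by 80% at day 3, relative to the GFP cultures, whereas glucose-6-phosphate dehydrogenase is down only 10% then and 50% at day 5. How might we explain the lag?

The simplest explanation is that the enzyme lies downstream of WRN and takes time to respond. The hairpins act directly on WRN messenger RNA, but existing WRN protein must then be lost, which may take much of the first three days. Only afterwards would we expect production of the dehydrogenase to slow. Even then, the enzyme already made remains until it is degraded or diluted by cell division. It is a fairly stable protein, and HeLa cells double roughly once a day, or more slowly if knockdown impairs growth. A fall from 90% to 50% of control over two days fits comfortably with those timescales.

We might wonder whether the silencing procedure itself lowers the enzyme. Doxycycline can affect mitochondrial translation and metabolism, while viral integration, antibiotic selection and hairpin expression can all stress cells. To explain our result, however, such an effect would have to be stronger in the WRN cultures than in the GFP cultures. All were transduced, selected and given the same dose of doxycycline for the same time, and all express a hairpin, so these shared effects are already included in the reference value. An off-target effect of a particular sequence would escape that control, but two different hairpins are unlikely to hit the same unintended target with the same size and timing. Agreement across three repeats also makes a stray blot an improbable explanation.

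We can therefore attribute the decline to loss of WRN. The timing does not tell us whether WRN acts on the enzyme's gene directly or through intermediate steps, but the lag itself needs no special mechanism. WRN falls first, and the enzyme follows as its existing pool is turned over and diluted without being fully replaced.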